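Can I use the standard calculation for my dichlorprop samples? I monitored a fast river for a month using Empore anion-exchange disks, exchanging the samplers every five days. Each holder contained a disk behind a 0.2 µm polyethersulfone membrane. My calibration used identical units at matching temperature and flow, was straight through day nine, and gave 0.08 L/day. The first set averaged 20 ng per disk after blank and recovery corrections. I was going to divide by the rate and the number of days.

Yes, go ahead. The time-weighted concentration is mass divided by the product of sampling rate and duration. Your first set gives 20 ng/(0.08 L/day × 5 days), or 50 ng/L.

The time to worry about these disks is when they sit unprotected in a fast current. They can then begin to break down after around a week, to the point that processing them becomes difficult. The exact lifetime is not well established and needs checking locally with spares, so bare disks are best kept to screens of one to four days. Yours were behind membranes, and you calibrated that same assembly, so this concern does not apply.

A protected disk can still outlast its linear uptake period, since some herbicides are halfway to equilibrium within about six days. The division would eventually give a low answer. However, your five-day exposures sit comfortably inside your nine-day linear range.

Repeat the calculation for the other sets and report the spread among replicates. As the intervals are equal, their simple mean gives the average for the whole campaign.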